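A zebrafish biologist would naturally assume that a larger patch of pacemaker reporter means more pacemaker. Yet in hearts lacking both nr2f1a and isl1, much of the glow belongs to cells of the outer covering, and the pacemaker is absent.

Chromatin researchers likewise read more MPP8 protein as more of the silencing complex HUSH, to which it belongs. But MPP8 has other partners, and can accumulate at sites that HUSH is leaving. Each rise is real, and is assigned to the wrong owner.

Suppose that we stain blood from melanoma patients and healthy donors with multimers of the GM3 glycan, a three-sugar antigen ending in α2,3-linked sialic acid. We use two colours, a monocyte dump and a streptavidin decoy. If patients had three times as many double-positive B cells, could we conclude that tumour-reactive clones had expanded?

We would be trusting one marker across two biological states, and a change in any other population that it marks would look like a change in ours.

Our counterpart of MPP8's other partners could be Siglecs, cellular receptors for sialic acid. Sialylated group B Streptococcus probes apparently bind some B cells through them, passing all three of our controls. If GM3 does likewise, more Siglec-bearing cells could masquerade as clonal expansion.

That remains a suspicion, so test it before concluding. The streptococcal remedy is to pre-block with 10 µg/mL anti-Siglec-9 and accept only cells with exactly their probe's two colours. Try that here alongside other Siglec blockers and an unblocked aliquot, adding an unrelated α2,3-sialylated probe in different colours. A useful blocker should reduce cells binding both glycans and spare GM3-only cells. Compare patients with donors on that GM3-only count.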